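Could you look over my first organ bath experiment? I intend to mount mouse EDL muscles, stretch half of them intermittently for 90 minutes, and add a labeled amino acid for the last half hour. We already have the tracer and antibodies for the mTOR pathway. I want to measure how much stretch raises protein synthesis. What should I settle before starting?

An isolated muscle can switch on mTOR after stretch yet make no detectable extra protein, depending on what bathes it. Krebs-Henseleit buffer carries that risk even when it contains glucose and 1× MEM amino acids. Plan on DMEM with 25 mM glucose from mounting through labeling, since it allows both responses.

Begin with a few stretched and resting muscles, as this advice comes from a single laboratory. Proceed once tracer incorporation itself goes up. Your antibodies cannot tell you whether the medium is suitable.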